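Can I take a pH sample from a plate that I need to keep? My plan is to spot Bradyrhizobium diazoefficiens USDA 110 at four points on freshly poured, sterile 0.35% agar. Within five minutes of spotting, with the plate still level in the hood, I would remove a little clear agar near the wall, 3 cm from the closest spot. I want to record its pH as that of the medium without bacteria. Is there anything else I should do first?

Take the sample straight away with a fresh sterile tip, keeping clear of the spots, and treat it as plain medium.

Clear agar does need checking once swimming colonies have developed. With this strain, four colonies grown for around ten days in soft peptone, yeast extract and arabinose agar leave about 10⁷ CFU/ml at 4 mm outside their visible edges, and about 10⁸ CFU/ml in the clear area between them. On a plate like that, you would do viable counts against an uninoculated blank before calling any nearby agar free of cells.

Your sample comes out within five minutes and from 3 cm away. Bacteria swimming at a few tens of micrometres per second would cover only about a centimetre in that time even in a straight line through liquid, and they spread far more slowly through agar. There is no grown colony yet, and the inoculum cannot have reached your sampling point.

You do not need a dilution series for this. Measure the pH as you normally would and record it as the starting value of the medium.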